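Every 80 ångströms along a fully coated microtubule sits another motor protein. That repeat gives a diffraction line, which microscopists use to estimate coverage. Let the motors wobble, though, and the line fades with the motors still aboard. Spin the microtubules down, and the motors come with them.

Consider also white blood cells that proliferate because they carry the parasite Theileria. The standard drug stops their growth, so growth seems a handy test for new drugs. But another compound can cut parasite numbers just as far and leave growth intact, possibly because enough parasites remain. Each readout asks for something extra, order or host arrest, and gives a false negative without it.

Try a prediction with that in mind.

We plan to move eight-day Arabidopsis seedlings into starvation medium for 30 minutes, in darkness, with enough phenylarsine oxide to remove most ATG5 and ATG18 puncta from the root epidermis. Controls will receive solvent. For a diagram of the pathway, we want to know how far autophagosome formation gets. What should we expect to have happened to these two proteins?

A punctum asks for something extra as well. Like the diffraction line, it depends on arrangement, in this case a cluster bright enough to beat the background. And like the growing host cell, a smooth cytoplasm can conceal the very event we are scoring. If you answered that the proteins never reached a membrane, you may have drawn the block too early.

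Reasoning gets us only as far as that doubt. The particular fact, so far resting on this inhibitor, is that ATG18 stays with membranes and ATG5 increases there. They are probably scattered over minute, stalled precursors. Lipidated ATG8, meanwhile, declines.

Before drawing anything, then, fractionate roots treated exactly like those you image, adding unstarved controls. Use cold sucrose buffer without detergent, two clearing spins at 1,600 × g, and 20 minutes at 137,000 × g. Blot the early proteins against membrane and soluble markers, checking totals too. Then resolve ATG8–PE on a 13% gel containing 6 M urea. If the early proteins persist and ATG8–PE falls, pencil in the block after membrane association, at or before lipidation.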